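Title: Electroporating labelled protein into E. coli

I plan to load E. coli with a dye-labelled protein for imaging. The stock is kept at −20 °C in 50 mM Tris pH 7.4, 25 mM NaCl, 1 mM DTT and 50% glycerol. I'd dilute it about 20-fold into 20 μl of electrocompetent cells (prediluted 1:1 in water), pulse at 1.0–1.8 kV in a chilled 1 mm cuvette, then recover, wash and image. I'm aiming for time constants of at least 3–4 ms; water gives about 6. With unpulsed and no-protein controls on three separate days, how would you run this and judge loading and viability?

Your dilution leaves about 2.5% glycerol, 2.5 mM Tris and 1.25 mM NaCl. Glycerol might seem a threat to the discharge, but it is uncharged, and cells are routinely electroporated in 10%. Your carryover is too small to matter.

The ions do shorten the pulse. I estimate roughly 0.3 mS/cm, giving about 1,500 Ω for 20 μl across 1 mm. Assuming your 6 ms comes from a 600 Ω, 10 μF circuit, that yields a little over 4 ms. You would need about twice the salt to approach 3 ms, so the plan works, although adding much more stock would use up that margin.

The other concern is surface-bound protein or free dye mimicking loading. A 1 μM mixture offers only about 600 molecules per cell volume, so modest contamination can count. Use a dye-purified stock, wash thoroughly, and let your unpulsed control measure sticking.

I'd run it as planned, adding 1 μl of stock and comparing 1.0, 1.4 and 1.8 kV. Record each time constant, discard arced samples, and add warm rich medium immediately. Recover for a few minutes, wash, and image on nutrient agarose. Count cells as loaded above the unpulsed mean plus three standard deviations, and score viability by elongation and division in those same cells, using pulsed no-protein cells to gauge pulse damage. Expect loading to rise and viability to fall with voltage, and choose the setting giving the most cells that are both loaded and dividing.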